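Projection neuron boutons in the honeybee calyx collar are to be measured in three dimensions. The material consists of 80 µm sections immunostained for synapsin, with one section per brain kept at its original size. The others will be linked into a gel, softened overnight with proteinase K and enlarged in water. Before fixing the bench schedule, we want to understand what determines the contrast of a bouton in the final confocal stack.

Begin with a bouton whose mean intensity above background is I₀. Polymerization and proteolysis preserve only a share r of its fluorescence. Each axis then stretches by E, so its intensity becomes approximately rI₀/E³. With E near 3.3, under 3% remains even when r equals one. This is why staining only at the outset can give poor contrast.

That expression assumes that no label enters after digestion. Yet cutting a protein need not destroy every short stretch that an antibody recognises, and anchored remnants of primary may bind secondary too. New label contributes an amount A, making the intensity (rI₀ + A)/E³.

To obtain A, schedule another complete antibody round ahead of enlargement. Remove proteinase K with PBS, incubate in synapsin primary at 1:50, wash, and incubate in secondary at 1:250. Each incubation lasts two days at 4 °C. Wash once more and transfer to water.

No firm value for A is established. Estimate it by subtracting once-stained from twice-stained values of background-corrected intensity times E³, using the same brain, depth and settings. A gel never given primary reveals nonspecific binding.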